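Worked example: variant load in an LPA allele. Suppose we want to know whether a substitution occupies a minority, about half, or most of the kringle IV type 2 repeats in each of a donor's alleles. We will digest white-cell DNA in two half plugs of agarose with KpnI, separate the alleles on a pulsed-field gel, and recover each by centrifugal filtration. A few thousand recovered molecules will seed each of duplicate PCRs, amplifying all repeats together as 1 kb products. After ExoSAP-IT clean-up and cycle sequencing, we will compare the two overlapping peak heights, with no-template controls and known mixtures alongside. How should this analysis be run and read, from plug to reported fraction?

I want to know whether anything between plug and trace favours one version of the repeat. The agarose protects long DNA, while leftover proteinase K and EDTA would hinder KpnI, so I would wash the plugs thoroughly. KpnI leaves the array intact, and the alleles separate by size. Stain and ultraviolet light can damage the template, so I would locate the alleles by blotting one half-plug lane and cut matching slices from the unexposed other. Filtration shears DNA and loses some on the membrane, while gel buffer can inhibit PCR. These effects reduce yield without regard to the substitution, and a 1 kb target tolerates considerable shearing.

Could chance then move the ratio? With a few thousand templates, sampling error is roughly one percentage point, and each intact array contributes several repeats. Early PCR fluctuations average over all those templates, and cycle sequencing starts from vastly more. Confusing a quarter with a half would take an error of 25 points, so I can dismiss this.

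ExoSAP-IT removes primers and nucleotides without choosing between the duplexes. The dye terminators are less neutral, because incorporation and brightness vary with base and context, so an equal mixture can give visibly unequal peaks. That could matter near a category boundary, but it is reproducible, and known mixtures of the same two sequences correct it.

I expect the method to work for these three broad classes. I would use well-separated allele bands and primers in conserved repeat sequence, confirm clean no-template controls, and read both strands. For each duplicate, I would divide the variant height by the sum of both heights, convert that using the mixture curve for that strand, and average. Roughly below 35% would be a minority, 35–65% about half, and above 65% most, with borderline values flagged. An absent peak means below roughly 10–15%, which could still conceal one repeat in a long allele.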